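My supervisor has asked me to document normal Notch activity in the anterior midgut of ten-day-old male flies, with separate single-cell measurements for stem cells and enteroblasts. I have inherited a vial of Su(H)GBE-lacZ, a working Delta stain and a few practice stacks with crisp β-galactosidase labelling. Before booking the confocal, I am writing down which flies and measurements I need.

The inherited reporter will show enteroblasts but leave stem cells at background, hiding their low Notch activity. I therefore need E(spl)mβ-lacZ, which should give dim stem cells and much brighter enteroblasts. I will distinguish these progenitors by Delta staining, measure mean intensities in eroded 3D masks, and subtract the median of corresponding reporter-free cells. I will keep all values, since an enteroblast threshold would discard the stem cells. I also need reporter flies with adult-only Notch RNAi, because I can attribute the dim signal to Notch only if knockdown removes it.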